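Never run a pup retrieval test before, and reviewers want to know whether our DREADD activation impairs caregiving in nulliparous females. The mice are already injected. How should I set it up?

Use a home cage test comparing DREADD females with virus controls, all given ligand, ideally about 15 per group. Keep them pup-naive and give ligand at the first encounter, because even one drug-free session can establish parenting that activation no longer overrides. That may not hold for your circuit, but skipping baselines and familiarisation avoids the risk.

1. Allow three to four weeks for expression, and confirm approval for pup exposure.
2. Habituate to handling and saline injections for three days. House singly with nesting material for 48 hours, without changing the cage.
3. Run three sessions 48 hours apart: ligand, vehicle, ligand. Give your established dose, typically 1 mg/kg CNO intraperitoneally 30 minutes beforehand, or 0.1 mg/kg deschloroclozapine 15 minutes beforehand.
4. Place two warm, fed pups aged one to four days far from the nest, film for five minutes from first snout contact, then remove them to limit practice. Stay close and stop immediately if she attacks.
5. Score blind for latency to sniff and retrieve each pup, number retrieved, time in the nest with pups, grooming, crouching, nest building and attacks.
6. Test the group by session interaction, using a mixed-effects Cox model for latencies with failures censored at 300 seconds, and verify expression afterwards.

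Measure locomotion under ligand too, since reviewers will ask whether the mice were just sedated or agitated.

If you have no virus controls, put uninjected females through the same sequence. Counterbalancing would give half your mice a drug-free first encounter.

Pilot on a few spare virgins first to check that retrieval improves across sessions. Poor retrieval at first is normal, and impairment may only show in the third session.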